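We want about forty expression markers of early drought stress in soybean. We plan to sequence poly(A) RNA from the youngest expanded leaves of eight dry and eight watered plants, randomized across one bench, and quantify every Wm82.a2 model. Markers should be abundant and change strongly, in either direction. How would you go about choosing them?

Bench position often confounds drought work, but your randomization deals with it. The weak spot is that you are selecting for large, strong signals and hoping that each brings fresh information. A plentiful contaminant that registers under many names meets those criteria whenever its level differs between groups, so ranking can select it repeatedly.

Residual rRNA is such a contaminant, and Wm82.a2 supplies the names, with dozens of ribosomal DNA segments annotated as regular genes. Dry and watered leaves might carry over different amounts during preparation. If so, part of your panel would report on RNA handling, and could fail with another extraction kit.

Separate these models out before ranking anything. They can get through significance, fold-change, abundance and splice-variant filters, all pointing one way, and on the little evidence available can form a quarter to a third of that side. Align the annotated transcripts to nuclear, plastid and mitochondrial rRNAs, take about 90% identity over 100 bases as a starting threshold, and examine near misses by eye. Count the matches separately and remove them before normalizing and testing. Next, calculate each library's rRNA reads as a fraction of its total, counting each read once. Choose your forty from the remaining hits, one per locus, passing over any that follow that fraction within the dry or watered group.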